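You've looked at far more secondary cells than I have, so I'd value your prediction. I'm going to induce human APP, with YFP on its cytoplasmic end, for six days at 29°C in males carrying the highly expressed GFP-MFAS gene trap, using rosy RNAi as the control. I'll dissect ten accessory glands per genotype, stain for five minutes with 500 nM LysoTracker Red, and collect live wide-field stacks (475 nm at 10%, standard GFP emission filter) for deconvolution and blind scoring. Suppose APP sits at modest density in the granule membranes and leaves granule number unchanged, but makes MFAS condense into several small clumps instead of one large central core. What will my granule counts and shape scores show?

Let's draw one granule: a compartment several micrometres across, with GFP-MFAS concentrated in its core and APP's YFP on the outside of its membrane. Light at 475 nm excites YFP to some extent, and a GFP filter passes much of its emission, so our green image contains both proteins.

Could YFP then imitate fragmented cores? It would have to form patches about as bright as condensed MFAS. We are comparing a modest amount of inefficiently excited protein spread over a membrane with an abundant, well-excited protein packed into a volume. Dividing that core into several clumps still leaves each one bright. If APP did nothing to MFAS, we would see one bright central core with at most a faint rim, which would still score as normal. The overlap is real, but it is unlikely to change the scores.

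Next we ask whether we could miscount the clumps. These compartments are large enough for deconvolved wide-field stacks to resolve several separated bodies inside them, although touching or moving clumps will sometimes merge and slightly understate the effect. Each cluster still belongs to one compartment, which is the unit we count. LysoTracker helps us distinguish the strongly acidic compartments, where GFP is dimmed, from the ordinary granules.

So we should find about the same number of MFAS-containing granules per cell in both genotypes, roughly ten, and a clear rise in the proportion with abnormal cores in APP males. The rosy controls should mostly show a single large, round, central core, while affected APP granules show several smaller bright clumps, perhaps within a faint outline. That change in shape score would reflect a real redistribution of MFAS.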